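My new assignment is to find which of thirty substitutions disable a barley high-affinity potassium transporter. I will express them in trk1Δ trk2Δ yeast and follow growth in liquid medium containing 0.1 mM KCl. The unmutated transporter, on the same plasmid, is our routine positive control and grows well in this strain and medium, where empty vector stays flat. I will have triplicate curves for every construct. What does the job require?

The thing to settle is whether a working protein can support growth under my selection. That becomes a problem with full-length hERG, which rescues this kind of knockout at 5 and 10 mM KCl but not below 2 mM. A selection like mine would make normal hERG look inactive. Those numbers rest on one strain and results differ between labs, so anyone using hERG should titrate it against empty vector in their own system.

My unmutated transporter already grows at 0.1 mM, with the same plasmid, strain and medium, while the vector does not. That is the separation a titration would be looking for. I have no reason to borrow concentrations from a different protein, and extra potassium could let background growth narrow the gap.

My steps are the usual ones.

1. I'll pregrow the variants, the unmutated transporter and empty vector with 100 mM KCl, so that inactive variants can grow too.
2. I'll wash the cells thoroughly in pure water, because carried-over potassium could support growth without a working transporter.
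3. I'll inoculate triplicates at equal density into our 0.1 mM medium, with both controls on every plate, and keep our normal temperature and reading schedule.
4. I'll grow a parallel set at 100 mM. A variant that struggles there has a general growth problem, so I can't put its failure under selection down to transport alone.
5. I'll confirm that the controls separate as they normally do, then fit growth rates and compare each variant with both.
6. I'll report variants that are healthy in high potassium but resemble the vector under selection as having lost rescue. Growth alone won't tell me whether the cause is transport, expression or delivery to the surface.

The existing selection suits this transporter, so I'm going ahead at 0.1 mM without a new titration.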